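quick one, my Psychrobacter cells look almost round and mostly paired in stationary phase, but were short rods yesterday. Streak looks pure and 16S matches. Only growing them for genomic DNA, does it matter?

No, it doesn't matter, so go ahead and extract. Psychrobacter are coccobacilli that commonly sit in pairs, and they often become shorter and rounder as growth slows. With a pure streak and a matching 16S, this is just what you'd expect.

Early stationary phase is a good time to harvest, since you get plenty of cells with intact DNA. Pellet 1 to 2 mL, aiming for no more than about 2 billion cells per spin column, and use your kit's Gram-negative protocol with proteinase K and RNase A. If you can't extract today, freeze the pellet rather than leaving the culture for several more days. A spare pellet is worth keeping anyway.

If the DNA is for long reads, mix by inversion after lysis and use wide-bore tips to keep it long.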